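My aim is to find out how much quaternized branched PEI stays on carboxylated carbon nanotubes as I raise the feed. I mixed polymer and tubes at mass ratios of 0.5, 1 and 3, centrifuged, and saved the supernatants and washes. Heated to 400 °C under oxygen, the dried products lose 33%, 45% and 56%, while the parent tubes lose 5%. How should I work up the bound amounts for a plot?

Your plot needs one more measurement, which is percent nitrogen by combustion analysis. Taking five points off each loss would assume that the tubes remain equally stable once coated. They apparently do not, and tube carbon that burns alongside the PEI gets counted as PEI. The result can be double or triple the real loading.

1. Make sure the three products are free of loose polymer and nitrogenous solvent, and dry them to constant weight.
2. Have them analysed for CHN in replicate, along with the parent tubes and your quaternized PEI. Unmodified PEI is no substitute, because its nitrogen content differs.
3. For each feed, plot 100 × (N_product − N_parent)/(N_PEI − N_parent) as weight percent polymer. The remainder is nanotube.
4. Trust only nitrogen gains that clearly exceed the spread between replicates.

Premature tube combustion is an inference from a narrow range of materials, so don't rescale your TGA values by a fixed factor. Your saved liquids offer an independent test, since polymer fed minus polymer recovered should match the amount bound.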